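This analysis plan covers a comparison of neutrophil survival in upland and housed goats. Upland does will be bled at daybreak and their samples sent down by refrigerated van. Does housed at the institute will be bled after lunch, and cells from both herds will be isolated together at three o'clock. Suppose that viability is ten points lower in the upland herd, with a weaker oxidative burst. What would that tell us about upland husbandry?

The usual analysis would test the herd difference and attribute it to husbandry, but the upland blood will also have waited much longer. In healthy heifers, refrigeration for six hours lowers viability after isolation from roughly 90% to 80% and reduces burst, whereas three hours costs little viability. Goats may follow a different timetable, so storage is a rival explanation that we must check. Statistical adjustment cannot reliably separate it from herd when every long wait belongs to one herd.

We will first draw paired tubes from a few does, isolating one immediately and the other after the van journey and longest intended wait. We will compare burst and the share of neutrophils negative for both annexin V and propidium iodide. If either shifts meaningfully, we will first try a shorter wait, with three hours from the first bleed as a provisional target.

Main samples will stay at 4°C, with delays recorded and matched between herds. We will interpret a herd difference only from samples collected on a schedule that passes this check.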